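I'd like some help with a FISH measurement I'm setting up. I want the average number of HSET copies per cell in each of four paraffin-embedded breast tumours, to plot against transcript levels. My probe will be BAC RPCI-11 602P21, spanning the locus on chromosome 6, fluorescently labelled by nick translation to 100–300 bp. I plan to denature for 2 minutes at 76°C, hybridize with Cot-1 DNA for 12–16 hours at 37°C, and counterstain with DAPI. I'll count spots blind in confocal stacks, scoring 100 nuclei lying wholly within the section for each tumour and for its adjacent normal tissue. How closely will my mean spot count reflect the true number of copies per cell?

Let's draw a nucleus inside the section and ask what could break the rule of one spot per copy. Slicing would normally lose signals, but we are scoring only whole nuclei in confocal stacks, which removes that loss. We do need sections thick enough to hold the large tumour nuclei, roughly 15–20 µm or more. At 4–5 µm we would find hardly any eligible nuclei, and at marginal thickness we would favour small ones, so we should check that the scored nuclei look representative.

Next, suppose the tumour has extra copies of all of chromosome 6. We would see extra spots, but each is a real HSET copy that could contribute transcript. That introduces no error into copies per cell. We would need a chromosome 6 centromere probe only if we wanted to claim locus-specific amplification.

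Then we ask whether every copy gives a separate, visible spot. A BAC is a bright target, and 100–300 bp fragments penetrate well after the usual dewaxing, heat and protease pretreatment. Poor access or incomplete denaturation would show up in the adjacent normal tissue, where we expect nearly two spots per nucleus throughout the depth. A mean of 1.8 would suggest about 90% detection, while 1.4 would tell us to improve pretreatment or lengthen denaturation. Tightly clustered copies could merge, but that matters mainly with high-level amplification, which usually shows as conspicuous clumps. We should count closely paired sister signals as one.

So we should expect the mean to track true copy number closely, probably with a slight undercount, roughly 5–10% if the normal tissue reads 1.8–1.9. With a cell-to-cell standard deviation of one to two copies, 100 nuclei give a standard error of about 0.1–0.2. We can plot these means against transcript levels as planned, treating any tumour with unresolved clusters as a lower bound.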